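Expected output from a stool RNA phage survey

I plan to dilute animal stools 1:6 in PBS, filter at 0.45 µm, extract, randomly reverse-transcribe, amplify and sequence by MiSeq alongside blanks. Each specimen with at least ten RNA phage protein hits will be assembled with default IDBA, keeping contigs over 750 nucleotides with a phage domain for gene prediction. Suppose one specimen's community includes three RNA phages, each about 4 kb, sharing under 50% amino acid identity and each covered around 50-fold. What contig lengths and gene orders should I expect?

We can start with what the assembler sees: three short genomes, each with about 200 kb of sequence behind it. That is many hundreds of MiSeq reads per phage, so the specimen should readily clear ten protein hits if the replicases are recognisable.

Could the three merge or break each other's contigs? For that, we need identical nucleotide stretches on the scale of IDBA's k-mers, which run upward from about 20 bases. Below 50% amino acid identity, such stretches will be rare, even at conserved replicase motifs, and the larger k-mers should resolve them. We effectively have three independent assemblies.

Next we ask whether 50-fold on average means enough everywhere. RNA structure, random priming and amplification make coverage uneven, and the blanks won't cancel that, since they only reveal contamination. Still, local depth would need to fall more than tenfold, to a few reads, before a contig broke. We expect that at the genome ends and only occasionally inside. Even a single internal break would usually leave substantial pieces above 750 nucleotides.

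Finally, our phages may differ greatly from the references used to annotate them. Coat and lysis proteins diverge fast and may return no match. However, one recognisable replicase or maturation domain retains the whole contig, so we lose some gene labels while keeping the sequence.

We should therefore expect three separate, nearly complete contigs, each roughly 3.5 to 4 kb and probably missing some terminal sequence. At this size they should be levivirus-like, reading 5′ to 3′ as maturation protein, coat protein and replicase, at roughly 1.2 to 1.5, 0.4 and 1.6 to 1.9 kb. A small lysis gene may overlap these in varying positions and escape prediction, and a Qβ-like phage may have a coat readthrough extension. Any contig showing the reverse order on the opposite strand simply needs reverse-complementing.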